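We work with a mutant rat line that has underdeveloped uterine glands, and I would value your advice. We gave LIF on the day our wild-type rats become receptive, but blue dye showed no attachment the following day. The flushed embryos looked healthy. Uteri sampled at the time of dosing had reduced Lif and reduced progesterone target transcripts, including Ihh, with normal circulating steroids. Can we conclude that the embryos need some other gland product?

That conclusion is premature. You dosed by the wild-type calendar, and a uterus that responds faintly to progesterone may reach receptivity later. LIF given before then can fail even when it would work afterward. The evidence comes from one mouse line, so both the lag and the dose need establishing in rats.

1. Sample mutants on the normal receptive day and the next two days. Compare Ihh, Hdc, Fst and Ltf with receptive wild types, after checking which markers track receptivity in your rats.
2. Inject LIF when the mutant profile comes closest to that reference. If the progesterone targets remain low throughout, a later dose has little prospect.
3. A day after injection, score blue bands and COX2 around embryos. Collect vehicle-treated mutants simultaneously to detect spontaneous late attachment.
4. Compare Bmp2 and Wnt4 between genotypes at equal times after attachment.
5. Should those be low, test longer priming with a rat delayed implantation protocol. Ovariectomize both genotypes before the nidatory estrogen rise, maintain them on progesterone, reactivate with estradiol plus LIF, and reassess the decidua.

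Other gland products may still be needed to reach term.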